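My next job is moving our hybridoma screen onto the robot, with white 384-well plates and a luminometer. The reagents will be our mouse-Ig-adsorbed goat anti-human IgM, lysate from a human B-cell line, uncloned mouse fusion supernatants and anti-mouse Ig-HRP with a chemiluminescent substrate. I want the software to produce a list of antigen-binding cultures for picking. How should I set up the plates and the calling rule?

A cutoff above the medium wells won't be enough. With this sandwich, IgM-secreting clones are positive across the board despite the adsorption. Reading light instead of colour leaves that unchanged, so the robot would faithfully pick false hits.

My pilot plate therefore needs irrelevant mouse IgM as well as IgG, at supernatant-like levels, each with and without lysate. If the IgM glows, I'll program a duplicate transfer onto plates for protein G-HRP detection. Those get F(ab')2 capture antibody, or protein G would bind the goat coat itself.

The calling rule mustn't demand a positive on both plates. Protein G will erase all IgM signals, true binders among them, but it also reads some IgGs weakly. The anti-mouse Ig plate has better subclass coverage and stays in the run. I'll have the software hold wells that score only there until I know their class.

The first pick list will go to isotyping and a repeat without lysate. The final list, for specificity testing, will contain the IgG cultures that need lysate to give a signal.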